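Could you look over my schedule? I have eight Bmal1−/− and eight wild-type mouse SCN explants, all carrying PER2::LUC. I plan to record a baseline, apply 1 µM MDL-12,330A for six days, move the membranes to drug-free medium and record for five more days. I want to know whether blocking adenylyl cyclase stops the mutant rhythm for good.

Book more recording time and prepare for two washouts. After chronic MDL-12,330A, wild-type explants resume cycling immediately, but Bmal1−/− explants usually restart only after a second wash. That comes from qualitative observation, without measured recovery rates, but your schedule risks calling a delay permanent. No interval is established, so try your five days, then lift each arrhythmic mutant's membrane into another dish of fresh, drug-free medium. Look for repeated peaks without requiring a 24-hour period. Record for another week before you score any mutant rhythm as lost.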